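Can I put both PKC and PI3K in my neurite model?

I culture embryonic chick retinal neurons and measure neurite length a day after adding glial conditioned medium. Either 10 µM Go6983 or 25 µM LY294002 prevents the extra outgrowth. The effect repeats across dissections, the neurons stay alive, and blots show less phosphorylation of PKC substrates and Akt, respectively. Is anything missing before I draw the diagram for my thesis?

Best answer: You cannot assign either kinase yet. Both drugs reportedly affect L-type calcium channels, which neurons commonly express, so your two hits could be one channel effect. That effect would also repeat and spare viability. Your blots would look the same, because a drug can inhibit its kinase while stopping outgrowth elsewhere.

Start with chemically unrelated inhibitors: wortmannin at up to 1 µM for PI3K, and a pseudosubstrate peptide suited to your PKC isoforms. Verify that both work all day. Wortmannin decays, so replenish it and follow phospho-Akt.

On the same plate, try nifedipine and diltiazem separately. Titrate every drug with and without conditioned medium, and be suspicious if stopping outgrowth takes far more than inhibiting the kinase. Add PMA alone too, remembering that it tests sufficiency and misses atypical PKCs.

Draw a kinase only where independent perturbations agree. If the second inhibitor suppresses it and neurites still grow, the original hit was probably off-target. Channel blockers have side effects too, so confirm any channel explanation by knockdown and by measuring whether your original drugs reduce calcium entry.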